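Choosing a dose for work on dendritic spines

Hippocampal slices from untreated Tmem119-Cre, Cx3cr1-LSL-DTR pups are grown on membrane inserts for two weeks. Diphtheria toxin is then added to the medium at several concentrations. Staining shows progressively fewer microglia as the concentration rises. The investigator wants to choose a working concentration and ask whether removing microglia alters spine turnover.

When this cross receives toxin systemically, dose selection must take other organs into account. Lung interstitial macrophages express both driver genes and are lost at roughly a tenth of the dose that reduces microglia. Here, however, the tissue left the animal before any exposure. No lung is present to respond or to influence the slice, so ordinary titration against the target is appropriate.

Treat matched slices with vehicle or each concentration, and expose slices from receptor-negative littermates to the same series. Count microglia per unit volume at several depths, and assess neuronal survival with a viability stain. Choose the lowest concentration that gives the required depletion without injuring the receptor-negative tissue. Doses quoted per mouse do not convert directly to concentrations in medium, so rely on this curve.

Confirm depletion at the beginning and end of the imaging period, because surviving microglia can repopulate the tissue. Then compare spine turnover between conditions, distributing each pup's slices across treatments and treating the pup as the biological replicate.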